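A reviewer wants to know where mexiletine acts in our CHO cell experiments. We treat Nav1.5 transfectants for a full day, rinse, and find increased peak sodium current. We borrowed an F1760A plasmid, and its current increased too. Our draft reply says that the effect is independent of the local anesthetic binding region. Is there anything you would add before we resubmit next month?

Hold that sentence until you have tested Y1767A. Your result is expected even if the region is involved: mexiletine relies heavily on F1760 to block the channel, whereas its chronic boost requires Y1767.

Repeat the treatment and rinse with Y1767A alongside wild type, giving each transfection its own vehicle control. Compare their fold increases in peak current density directly. If wild type rises and Y1767A stays flat, report support for the region's involvement. Stop short of claiming proof, because the substitution might also disturb folding or gating. Surface staining and availability curves will help you assess that.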